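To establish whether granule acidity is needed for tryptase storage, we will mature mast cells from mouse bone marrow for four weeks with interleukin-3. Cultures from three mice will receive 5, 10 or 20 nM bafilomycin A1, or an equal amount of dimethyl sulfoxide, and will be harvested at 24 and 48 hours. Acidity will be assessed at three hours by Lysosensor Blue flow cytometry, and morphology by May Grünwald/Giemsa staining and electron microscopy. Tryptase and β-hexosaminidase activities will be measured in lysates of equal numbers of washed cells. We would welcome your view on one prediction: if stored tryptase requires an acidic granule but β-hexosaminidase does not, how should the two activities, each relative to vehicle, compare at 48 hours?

A mature mast cell begins this experiment with both enzymes already stored in acidic granules. Bafilomycin stops the proton pump, and the gradient leaks away over the following minutes to hours, which the three-hour Lysosensor reading should capture. The inhibitor remains present, so the stored proteins then spend nearly two days at raised pH. Under the stated assumption, tryptase loses its stability, plausibly through weaker binding to heparin, tetramer dissociation and degradation, while β-hexosaminidase persists.

One concern is that the cell dies during this wait, since prolonged pump inhibition can be toxic, especially at 20 nM. To explain a large loss of tryptase, however, death would have to affect a large share of the cells actually counted and lysed. Some toxicity is plausible, but washing removes released contents, and counting dye-excluding cells limits the distortion. Ruptured cells would also lose β-hexosaminidase, as would cells discharging their granules. Either process would tend to lower both activities and would be a poor explanation for selective tryptase loss. Viability at harvest will show whether the highest dose remains interpretable.

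A second concern is that washing and lysis end the pH difference, allowing tryptase to recover before measurement. Recovery would have to be rapid and nearly complete. Degraded or lost enzyme cannot return, and efficient reassembly of inactive monomers in a dilute lysate at the usual near-neutral assay pH is unlikely. β-Hexosaminidase, meanwhile, is assayed in its own acidic buffer, so its activity reports the amount retained even if it worked poorly inside the neutralised granule.

At 48 hours, tryptase activity relative to vehicle should therefore be clearly reduced, probably more at higher doses and more than at 24 hours, while β-hexosaminidase should remain near vehicle levels. The ratio of tryptase to β-hexosaminidase should fall. A tryptase immunoblot would distinguish loss of the protein from its inactivation.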